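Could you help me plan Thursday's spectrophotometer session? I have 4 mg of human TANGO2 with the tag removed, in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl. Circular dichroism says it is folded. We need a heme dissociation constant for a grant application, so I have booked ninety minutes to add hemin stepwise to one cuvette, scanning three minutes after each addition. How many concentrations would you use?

Book the whole day, because three-minute steps could miss binding entirely. Ferric hemin can take more than four hours to give this family's Soret peak, while DTT can produce an earlier, taller one. The human protein's timing is uncertain, so measure it first.

1. Combine protein and hemin, 10 µM each, with and without 5 mM fresh DTT.
2. Age protein-only and hemin-only controls alongside both.
3. Keep everything dark at 20 °C, scanning hourly for six hours.
4. Subtract the buffer-corrected controls and find the plateau near 412 nm.
5. Then titrate 0–30 µM hemin in separate tubes, using that incubation and the better condition.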